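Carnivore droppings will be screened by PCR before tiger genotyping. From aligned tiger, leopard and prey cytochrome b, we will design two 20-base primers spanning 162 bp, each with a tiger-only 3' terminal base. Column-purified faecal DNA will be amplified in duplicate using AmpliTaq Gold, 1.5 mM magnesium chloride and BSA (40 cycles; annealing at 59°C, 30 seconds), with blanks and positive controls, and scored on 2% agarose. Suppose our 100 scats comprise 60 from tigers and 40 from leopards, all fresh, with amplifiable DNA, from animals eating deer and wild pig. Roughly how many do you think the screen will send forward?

The important feature is that both primers end on a tiger-only 3' base. A single terminal mismatch can sometimes be extended, so over 40 cycles one might worry about leopard or prey DNA giving a band. Here, though, a false product requires mispriming at both ends, and the two inefficiencies multiply. AmpliTaq Gold has no proofreading activity to remove the mismatched bases, and its hot start limits priming during setup. Annealing 20-base primers at 59°C in 1.5 mM magnesium is also reasonably stringent. Leopard and prey sequences were included in the design, and deer and pig will probably have further mismatches within the primer sites. Cross-amplification is therefore unlikely to alter the count appreciably.

Sensitivity should be high, because a 162 bp mitochondrial target is short and abundant in fresh scat, while column purification and BSA limit inhibition.

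The screen should send forward about 60 scats. Essentially all the tiger samples should show the 162 bp band in both replicates, and the 40 leopard samples should be screened out.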